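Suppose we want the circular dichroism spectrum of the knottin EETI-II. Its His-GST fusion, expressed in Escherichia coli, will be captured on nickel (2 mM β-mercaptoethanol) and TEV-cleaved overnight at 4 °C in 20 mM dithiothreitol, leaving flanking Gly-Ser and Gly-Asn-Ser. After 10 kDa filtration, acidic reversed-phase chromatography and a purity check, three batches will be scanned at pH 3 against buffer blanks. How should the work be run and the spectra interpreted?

The spectrum will represent the knottin only if its three disulfides are correctly formed, because EETI-II has very little hydrophobic core to hold it together otherwise. Ordinary E. coli cytoplasm is reducing, and the mercaptoethanol on the nickel column discourages oxidation further. Overnight treatment with 20 mM dithiothreitol then strongly favours free thiols. An already folded knot can resist reduction in the cold, but you have little reason to think this one was folded to begin with.

Nothing afterwards reliably repairs this. Dithiothreitol passes through the 10 kDa filter with the peptide, and the chromatography that finally removes it is acidic. At that pH, and at pH 3 in the cuvette, thiol oxidation and disulfide exchange are very slow. You could therefore obtain a clean peak and three matching spectra from largely reduced peptide. The extra terminal residues are a much smaller concern: they may add some disordered signal, but lie outside the knot and should not prevent folding.

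As written, expect a mostly coil-like spectrum with a strong negative band near 200 nm, which should not be reported as native EETI-II. Add an oxidative folding step after removing the dithiothreitol. A reasonable starting point is roughly 0.1 mg/ml peptide in 0.1 M ammonium bicarbonate at about pH 8, overnight, with air or a reduced/oxidised glutathione pair. Repurify by reversed phase and confirm a 6 Da loss from the reduced mass and no free thiols. Since mass cannot distinguish disulfide isomers, also check trypsin inhibition or map the disulfides.

Then scan in dilute phosphate at pH 3, where the formed knot should be stable, with a matched blank and a deliberately reduced sample for comparison. Use that comparison as a folding fingerprint, and avoid relying on fitted helix and sheet percentages, which are unreliable for such a small, disulfide-rich peptide.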